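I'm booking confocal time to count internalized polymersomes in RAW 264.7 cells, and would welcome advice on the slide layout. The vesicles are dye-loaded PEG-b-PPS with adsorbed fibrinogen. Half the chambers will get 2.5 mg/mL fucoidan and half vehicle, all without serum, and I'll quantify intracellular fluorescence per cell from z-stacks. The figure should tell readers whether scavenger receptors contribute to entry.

A figure showing equally bright cells would invite the conclusion that scavenger receptors play no part, and it could not support that. Under your conditions, fucoidan makes these cells take up more bare polymersomes. The cause is unknown. Fibrinogen-coated vesicles might get a boost that offsets blockade, although such cancellation has not been demonstrated. Using a microscope does not remove a change in uptake itself.

Add chambers with uncoated vesicles from the same batch, with vehicle and with 2.5 mg/mL fucoidan. Wash all cells, keep them serum-free, use identical imaging settings and subtract the signal from cells without vesicles. Check viability and surface SR-A1 in parallel.

If fucoidan brightens cells given bare vesicles but dims those given coated ones, that supports a fibrinogen-dependent, fucoidan-sensitive route. If the bare signal rises and the coated signal holds or rises, call receptor involvement unresolved. A steady bare signal shows no sign of the problem, while a falling one means inhibition cannot be assigned to fibrinogen alone. Book enough time to image all four groups together.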